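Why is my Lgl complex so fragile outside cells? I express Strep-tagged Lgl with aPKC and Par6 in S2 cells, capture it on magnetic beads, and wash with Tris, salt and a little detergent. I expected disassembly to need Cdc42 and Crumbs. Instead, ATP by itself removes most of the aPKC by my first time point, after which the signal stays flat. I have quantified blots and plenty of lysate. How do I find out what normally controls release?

Most people would first add back lysate fractions to find a lost stabilizing protein. Hold off, because what you lost may simply be ADP. It remains in the kinase after phosphate transfer, and its slow departure appears to be what Cdc42 and Crumbs act on. Nucleotide-free washes can strip it while the proteins stay together. ATP then enters immediately, leaving the regulators nothing to do. Your quick drop may be empty kinase, and your plateau the kinase that kept its ADP.

Put the ADP back before starting. Move the beads into 20 mM Tris pH 7.4, 150 mM NaCl and 10 mM MgCl₂, split them, and give one half 10 µM ADP. Try progressively longer incubations until release by ATP alone reaches its minimum. Don't wash in plain buffer afterward.

Divide each half among buffer, 100 µM ATP, regulators, and ATP plus regulators. For the regulators, use 1.4 µM constitutively active Cdc42 with 100 µM GTPγS and 100 µM Crumbs C-terminal peptide, and also try Cdc42 and Crumbs individually. Swap AMP-PNP for ATP in another set to see whether binding without phosphate transfer is enough. Free ADP competes with ATP, so every loaded tube needs the same ratio.

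Work at 16 °C and take points from zero to 15 minutes, including several early ones. Normalize aPKC to Lgl on the beads and then to time zero. Fit F(t) = P + (1 − P)exp(−kt), with k as the release rate constant and P as the resistant fraction. In the unloaded ATP-only reaction, 1 − P approximates the share of empty kinase.

Loading should shrink the early drop, and ATP with both regulators should restore release. You could then say that they promote ATP-dependent disassembly of the ADP-loaded complex. The exchange mechanism is inferred from limited bead data, so measure ADP dissociation before claiming it. If loading does nothing, turn to partners, membranes or phosphatases.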